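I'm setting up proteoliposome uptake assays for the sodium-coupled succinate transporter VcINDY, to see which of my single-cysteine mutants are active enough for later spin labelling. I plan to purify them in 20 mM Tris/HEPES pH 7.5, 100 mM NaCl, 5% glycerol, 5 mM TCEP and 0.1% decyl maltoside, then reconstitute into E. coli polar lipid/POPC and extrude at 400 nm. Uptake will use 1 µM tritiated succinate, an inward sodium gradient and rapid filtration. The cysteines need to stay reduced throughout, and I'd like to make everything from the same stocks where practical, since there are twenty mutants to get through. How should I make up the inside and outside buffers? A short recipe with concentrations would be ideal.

The assay needs high sodium outside, little inside, and matched pH and osmolarity. Around 100 mM external sodium should drive VcINDY well, and potassium chloride can balance it. Succinate at 1 µM is suitable for comparing activity, and neither the lipid mixture nor 400 nm extrusion looks troublesome. Glycerol and detergent have no role in the uptake buffers.

The tempting shortcut is to carry 5 mM TCEP through from purification. Protection of a single cysteine should level off well below that concentration, whereas side effects keep growing. TCEP carries three carboxylates and would be in 5,000-fold excess over the substrate of a carboxylate transporter. I do not know that it competes, but even weak binding could depress uptake and make usable mutants look poor.

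Its counterions matter too. The hydrochloride would acidify a 20 mM buffer, and neutralizing 5 mM with NaOH would add roughly 15 to 20 mM sodium inside, cutting a hundredfold gradient to about sixfold. Using KOH fixes that but leaves possible competition. Going down to micromolar TCEP would leave little reserve against oxidation. Fresh DTT is essentially uncharged, crosses membranes and avoids both problems. It would interfere with spin labelling, but only the portion used for uptake needs to meet it.

Shared stocks still work, provided the Tris/HEPES is brought to pH without NaOH. Sodium and TCEP arriving with the protein can be removed by pelleting the proteoliposomes, resuspending and freeze-thawing in inside buffer, and repeating that exchange before extrusion.

I would make the inside buffer 20 mM Tris/HEPES pH 7.5, 199 mM KCl, 1 mM NaCl and 1 mM fresh DTT. The outside buffer would be 20 mM Tris/HEPES pH 7.5, 100 mM NaCl, 100 mM KCl and 1 mM fresh DTT, plus 1 µM tritiated succinate. Before screening all twenty, I would run the parent protein once with and without DTT. I am confident these buffers will support uptake, while TCEP competition remains only a risk that is cheap to avoid.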